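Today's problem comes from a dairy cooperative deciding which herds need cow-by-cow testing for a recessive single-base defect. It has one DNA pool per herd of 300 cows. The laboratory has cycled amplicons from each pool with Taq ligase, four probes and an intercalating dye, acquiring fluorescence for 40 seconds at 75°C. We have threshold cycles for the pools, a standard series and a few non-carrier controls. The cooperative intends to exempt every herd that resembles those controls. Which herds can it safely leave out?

Threshold cycles from non-carrier DNA reflect false ligation, and some of that ligation appears to happen while the instrument is reading. Even 5–10°C above the probes' predicted melting temperatures, the ligase can probably catch probes that bind for an instant. An extra ten seconds may roughly triple the lowest frequency you can detect or quantify.

Consider what that means here. One carrier among 300 cows is one allele in 600, or about 0.17%. If background reaches that level, an affected herd resembles the controls and gets exempted. Good efficiency and linearity won't warn you. So before we clear any herd, we make acquisition as brief as the machine reliably permits.

First, check the probes. Each strand needs a shorter one melting at 65–67°C beside one at 69–70°C, and the product should melt at least 10°C above them.

Second, level the input by amplifying to plateau. Clean up with exonuclease I and phosphatase, inactivate them by heating, dilute 100- to 400-fold, and set up on ice.

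Third, ligate for about 6 seconds at 54°C and compare acquisitions of 15 to 30 seconds with the original. Use a melt curve to pick the highest reading temperature at which the product stays paired, and try a degree either side.

Fourth, give every setting its own standards and about 25 non-carrier samples. Fit Ct = a + b × log10(frequency). With non-carrier mean m and standard deviation s, the limit is 10^((m − k × s − a)/b), where k is 3 to detect and 10 to quantify. Choose the lowest limits. This comparison matters because the threefold figure rests on little evidence.

Finally, confirm on known genomic mixtures that estimated versus true log frequency has a slope near one and an intercept near zero. Rerun the herds, and exempt negative ones only if detection reaches comfortably below 0.17%. If anyone alters the timing, measure both limits again.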